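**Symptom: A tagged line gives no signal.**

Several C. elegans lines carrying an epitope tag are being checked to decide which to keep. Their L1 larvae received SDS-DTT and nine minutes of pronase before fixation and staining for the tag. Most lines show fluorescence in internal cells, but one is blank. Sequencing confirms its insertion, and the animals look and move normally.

**Possible cause:** The antibody never entered. Normal-looking strains can differ severalfold in the digestion they need, from about 7 to 30 minutes in one laboratory's experience.

**Remedy:** Repeat with a separate stopping point for each line, since extending every digestion risks destroying the faster ones. Check 1–2 µL per tube microscopically every few minutes. Once fragments and dustlike cells become more numerous, quench that tube with 900 µL serum-containing L-15, wash and fix. If larvae remain whole at 30 minutes, record blank staining as a preparation failure and try an independently made line.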